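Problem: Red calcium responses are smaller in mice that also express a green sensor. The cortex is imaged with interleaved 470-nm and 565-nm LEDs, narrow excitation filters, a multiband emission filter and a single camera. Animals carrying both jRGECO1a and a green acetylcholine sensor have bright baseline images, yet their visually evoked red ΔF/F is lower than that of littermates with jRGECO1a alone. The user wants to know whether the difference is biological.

Possible cause: Phosphor-converted 565-nm LEDs have a secondary peak around 425 nm, which may fall outside a narrow filter's blocking range. It excites the green sensor, adding background to the red frames and lowering ΔF/F. Standard red-from-green subtraction leaves this untouched. Severity depends on the sensor and rig, so test for it directly.

Remedy:

1. Check the LED's entire spectrum against the excitation filter's transmission, including the violet region.
2. Fit a 450-nm longpass in the 565-nm excitation path. This is the essential fix.
3. Record a green-only specimen under that LED with the longpass in and out. A decrease larger than the filter's normal transmission loss confirms a leak. In that case, reacquire the affected data before comparing animals.
4. With the red frames clean, measure C(red), the slope of blank-subtracted 470-nm against 565-nm fluorescence for purified red protein at your settings. If that contribution matters relative to the green signal, calculate F470 − C(red) × F565 before ΔF/F. The longpass cannot prevent blue light from exciting jRGECO1a.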